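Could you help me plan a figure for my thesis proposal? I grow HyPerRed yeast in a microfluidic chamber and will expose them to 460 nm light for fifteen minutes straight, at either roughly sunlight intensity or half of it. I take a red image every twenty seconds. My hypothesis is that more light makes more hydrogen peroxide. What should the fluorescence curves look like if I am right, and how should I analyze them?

Blue light can bleach HyPerRed more than peroxide brightens it. Even if you are right, expect curves that stay level for about two minutes and then drop, with full intensity below half intensity. Treat that timing as provisional until you measure it in your chamber.

Peroxide appears only as slower fading relative to the insensitive C199S variant, so image that strain identically at both intensities. Normalize every cell to its pre-light fluorescence, then divide sensor values by the C199S mean at the matching time and intensity. Your hypothesis predicts that this ratio rises, with full intensity on top.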